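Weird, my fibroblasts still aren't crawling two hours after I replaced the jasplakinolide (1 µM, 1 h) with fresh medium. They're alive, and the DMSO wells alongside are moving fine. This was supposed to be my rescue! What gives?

Your cells are probably still under the drug's influence. Jasplakinolide binds tightly to actin filaments and washes out poorly, and 1 µM for an hour is enough to drive actin into aggregates that can take a day or more to clear. No crawling at two hours is unsurprising.

For the next attempt, I'd change three things:

- Titrate down to 25, 50, 100 and 200 nM for 30 to 60 minutes, and use the lowest dose that stops migration.
- Wash three times with warm complete medium, then change it again after 30 to 60 minutes to remove drug leaking back out.
- Follow recovery for 24 hours alongside identically washed DMSO wells. Look for ruffling and respreading first, as these should precede crawling.

If you still have the current wells, wash them again and image overnight. Returning movement means recovery was just slow, while progressive rounding and detachment means the dose was toxic. To check for aggregates, use an actin antibody, because jasplakinolide competes with phalloidin and can make staining misleadingly faint.

If no dose both stops the cells and lets them recover, use a dose response with a viability check in place of the rescue. Or, if you only need a reversible actin block, try about 1 µM latrunculin B, which depolymerises filaments and usually reverses within an hour or two.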